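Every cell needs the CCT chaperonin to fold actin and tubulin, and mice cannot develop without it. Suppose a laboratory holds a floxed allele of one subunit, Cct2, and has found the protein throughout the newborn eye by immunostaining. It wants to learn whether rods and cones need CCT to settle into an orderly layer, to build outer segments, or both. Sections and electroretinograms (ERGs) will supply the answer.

Delete the gene with the 219-kb bacterial artificial chromosome line BAC-Crx-Cre, and confirm the construct with the supplier. The similarly named 12-kb promoter Crx-Cre also acts in the retinal pigment epithelium (RPE) and brain, which need housekeeping genes too. It can produce retinal whorls, stunting, and early death where the BAC driver blocks outer segment formation but spares layering and growth. You could thus wrongly conclude that photoreceptors need the gene for lamination. ERGs give no warning, since they can collapse with either line.

Check with a tdTomato reporter that photoreceptors are labeled and the RPE is not, and inspect bipolar cells. Mate Cre-positive flox/+ mice with flox/flox mice, keeping Cre-negative flox/flox littermates as controls. Verify protein loss on sections, because the inner retina can mask it on blots. Examine layering and ultrastructure at postnatal day 9, record ERGs near day 15, and repeat histology near day 17.

This advice rests on one gene pair, and the RPE's part in whorls is unproven. If whorls appear, look for deletion outside the neural retina.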